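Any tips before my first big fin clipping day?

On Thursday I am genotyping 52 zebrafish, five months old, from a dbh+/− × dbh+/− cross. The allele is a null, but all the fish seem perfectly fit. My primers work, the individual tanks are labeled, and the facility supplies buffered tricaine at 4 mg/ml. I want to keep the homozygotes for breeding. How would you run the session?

Best answer: Halve the tricaine to 0.08 mg/ml before any fish goes in, using 2 ml of your stock plus 98 ml of system water. Adult dbh nulls survive that, whereas the familiar 0.16 mg/ml frequently kills them. Any of your 52 could be one, so a few good recoveries at full strength prove nothing. Wait for loss of the pinch response without strengthening the bath. This advice comes from one lab, so genotype any losses. Keep spare breeders too, as homozygotes occasionally die during or just after mating.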